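When repeated simulations of a ring-shaped peptide all reach a shape that contradicts experiment, it is tempting to declare the calculation finished and blame the model of the solvent. Yet every run may simply be stuck behind the same energy barrier. Hotter runs or another search method can reveal the trap.

Geneticists can be similarly misled when they copy long repetitive DNA to measure its length. Bumps in the readout look like distinct populations, and rereading the same product won't challenge them. Copy the DNA afresh and they may move, perhaps because few molecules seed each reaction. In both fields, a result is only tested against what was allowed to change.

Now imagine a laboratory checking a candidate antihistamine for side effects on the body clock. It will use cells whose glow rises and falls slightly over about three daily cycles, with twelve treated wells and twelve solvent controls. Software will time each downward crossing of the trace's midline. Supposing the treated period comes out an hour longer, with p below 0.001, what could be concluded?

The wells vary in this design, but the definition of a cycle never does, so the p-value omits any error belonging to that definition. Like simulations behind one barrier, or readings of one DNA product, the wells can all be wrong together. A last wave that subsides late would pass for a slower clock, and the drug could acquire a side effect it doesn't have.

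In faint rhythms, the same traces can show significant lengthening by one method and significant shortening by another, probably because the waves change shape. The evidence is narrow, and no method is known to be best. Fortunately, this check needs no new run. Over one time window, fit a fading cosine and separately time the peaks, troughs, upward crossings and downward crossings. Publish all five comparisons. Agreement in direction supports lengthening, and an effect by one method alone is tentative. If significant effects point both ways, the drug's influence on period remains unresolved.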